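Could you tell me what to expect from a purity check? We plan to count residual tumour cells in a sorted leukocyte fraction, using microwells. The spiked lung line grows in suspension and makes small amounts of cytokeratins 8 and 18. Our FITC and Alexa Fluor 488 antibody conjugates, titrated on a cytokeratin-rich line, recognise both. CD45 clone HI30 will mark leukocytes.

Most people would worry about isoform coverage, but your antibodies recognise what this line makes. I would look instead at the use of a test tuned on a strong responder to judge a weak one. Anything below its threshold reads as nothing. Filaments chosen for a rat's paw, for instance, can be too gentle to make a feeding rat withdraw its chin, although stronger ones do.

Here, scarce cytokeratin will hold too little dye. Expect to miss about nine tumour cells in ten, making the fraction look much purer than it is.

Pooling direct conjugates gives breadth without ensuring brightness, so stain indirectly. Apply unlabelled mouse IgG1 clones CK3-6H5, AE1 and AE3, starting at 5 µg/mL, for 30 minutes. Wash three times, then add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL for 20 minutes. Replace HI30, an IgG1 that this secondary would bind, with the IgG2a clone 5B1. Measure recovery of known spikes before quoting a purity, because some cells will still escape you.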